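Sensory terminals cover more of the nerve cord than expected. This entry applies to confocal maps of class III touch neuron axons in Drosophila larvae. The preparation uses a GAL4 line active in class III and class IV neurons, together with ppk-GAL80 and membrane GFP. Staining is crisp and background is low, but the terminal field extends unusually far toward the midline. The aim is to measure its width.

The usual approach counts every green terminal as class III because class IV neurons express ppk, but GAL80 can fail across a whole class that expresses its namesake gene. Keep class IV as a candidate until counterstained body walls show its somata without GFP. Identify the labeled somata in each corresponding segment. If class IV persists, account for its known ladder of terminals first, assign the remainder provisionally, and omit inseparable overlaps. Verify the medial boundary with an independent, cleaner class III driver before reporting a width.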